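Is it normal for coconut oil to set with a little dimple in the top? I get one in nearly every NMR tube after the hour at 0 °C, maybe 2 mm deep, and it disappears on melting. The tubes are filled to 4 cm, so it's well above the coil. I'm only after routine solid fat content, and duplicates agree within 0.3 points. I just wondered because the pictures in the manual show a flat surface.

Yes, that's normal. Coconut oil contracts as it crystallises, and because it sets from the wall inwards, the centre is the last part to solidify and gets drawn down. Melting restores the volume, so the dimple disappears.

With a 4 cm fill and the dimple well above the coil, it won't affect your solid fat content, and duplicates within 0.3 points are good agreement. The flat surface in the manual isn't something you need to match. Carry on as you are, and don't top up or remelt the tubes to level them, as that would disturb the thermal history.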